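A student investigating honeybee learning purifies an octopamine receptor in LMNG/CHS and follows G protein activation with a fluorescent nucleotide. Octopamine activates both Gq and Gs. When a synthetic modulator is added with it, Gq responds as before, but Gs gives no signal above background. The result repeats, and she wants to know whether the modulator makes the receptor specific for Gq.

Does the intact Gq response establish selectivity?

It does not. Detergent can abolish one coupling under one ligand condition while others survive, and repeats in detergent share that weakness.

What should she do next?

She should put the same preparation into bicelles or nanodiscs and retest both G proteins with neither ligand, each alone and both, judging responses against the ligand-free lipid sample.

How should she read the outcome?

Recovery of Gs means the loss depends on the environment. Continued absence, confirmed in cells, supports selectivity. Too few receptors have been examined to predict which she will find.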